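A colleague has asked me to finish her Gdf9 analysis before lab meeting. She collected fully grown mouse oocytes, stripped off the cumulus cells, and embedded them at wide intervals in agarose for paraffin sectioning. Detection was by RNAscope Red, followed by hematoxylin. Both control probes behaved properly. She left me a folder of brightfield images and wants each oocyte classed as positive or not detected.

Could the counterstain be concealing anything? It can in tissue like bone marrow, where small cells pack their dark nuclei together and only strong expressers stand out. Such slides need a second look in the TRITC channel, where the red deposit fluoresces. But these are isolated oocytes, each a huge expanse of cytoplasm with no neighboring nuclei pressing in. Dots have almost nowhere to hide. I will work from her folder, compare each oocyte's count with the negative-probe background, and send her the calls.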